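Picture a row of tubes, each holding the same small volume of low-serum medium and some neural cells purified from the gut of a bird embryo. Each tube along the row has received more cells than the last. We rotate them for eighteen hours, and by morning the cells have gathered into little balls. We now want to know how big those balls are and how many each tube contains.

You might predict bigger balls from more collisions, or identical ones from self-limiting growth. Instead, expect size to hold roughly steady up to half a million cells per millilitre, then fall. The cells hardly divide, so number must outrun input. With equal packing and incorporation, divide the input ratio by the ratio of average ball volumes. If doubling input halved their volume, you would get four times as many. So choose your lens using the most crowded tube. And try both extremes first, because only one laboratory's evidence supports this.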